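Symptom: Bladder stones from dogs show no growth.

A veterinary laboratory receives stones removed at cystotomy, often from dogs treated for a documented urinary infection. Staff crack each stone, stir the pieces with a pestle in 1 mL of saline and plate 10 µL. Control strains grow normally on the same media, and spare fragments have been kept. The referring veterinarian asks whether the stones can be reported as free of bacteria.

A blank plate shows only that the suspension held too few freed organisms to detect, with a limit of about 100 CFU/mL. Treated animals may have few survivors, and cracking can leave them locked in the mineral. Control strains do not test this step.

Repeat the culture with bead beating. Weigh a fragment into a reinforced tube containing metal beads and 1 mL of sterile buffer. Run it once for 15 seconds at around 8,000 rpm, adjusting to the shortest time that yields a slurry. Inoculate blood and MacConkey agar with 10 µL each, and hold them for 48–72 hours at 37°C in 5% carbon dioxide. Identify any colonies, multiply the count by 100 for CFU/mL, and compare the species with a processing blank and the dog's urine isolate.

In human kidney stones, the extra release seems to exceed the loss from killing, and brief grinding may overlook about a quarter of positives. Support is limited and may not extend to dogs, so compare both methods on randomized pieces of equal weight. Report remaining negatives as no growth detected, since anaerobes and fastidious organisms can still escape.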